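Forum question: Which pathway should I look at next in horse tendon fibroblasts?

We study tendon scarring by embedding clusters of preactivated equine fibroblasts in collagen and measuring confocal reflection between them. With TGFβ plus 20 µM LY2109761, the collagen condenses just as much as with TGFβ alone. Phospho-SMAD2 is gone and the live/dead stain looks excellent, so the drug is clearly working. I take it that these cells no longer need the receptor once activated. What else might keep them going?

Best answer: Lower the dose before looking for another pathway. LY2109761 can have a U-shaped dose response, suppressing remodeling near 2 µM but inducing it through MEK–ERK at 20 µM, even without TGFβ. SMAD stays off and the cells stay healthy, so both your checks can pass while the whole inhibitory effect disappears.

1. Confirm that preactivated clusters remodel clearly more with TGFβ in the gel than without it. Use a fixed, cell-free region between equally spaced clusters, for example 900 µm apart, and average reflection through the stack at 72 hours.

2. Test 0.25, 0.74, 2.2, 6.7 and 20 µM, added 90 minutes ahead of TGFβ. Keep DMSO equal throughout and at or below 0.2%. If you are short of cells, try about 2 and 5 µM. Even 10 µM may be too high.

3. Run the drug without TGFβ, above all at 20 µM. If those gels remodel more than vehicle gels, the drug is a stimulus. This control and the titration matter most.

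4. Compute inhibition as (T − D)/(T − C), where T is TGFβ alone, D is TGFβ plus drug and C is vehicle. Look at every dose before fitting, since an ordinary sigmoid conceals a rebound.

5. Measure phospho-ERK over total ERK, along with SMAD activity and death. Take the lowest dose that shuts off SMAD and suppresses remodeling without increasing ERK activity or killing cells.

6. If lower doses work and 20 µM does not, see whether a nontoxic dose of the MEK inhibitor PD0325901 removes the high-dose remodeling. That cannot replace steps 2 and 3, because MEK inhibition, like ROCK inhibition, also blocks remodeling driven by TGFβ.

These doses rest on limited evidence from human dermal fibroblasts, so your own series must locate the window in horse cells. An off-target action is likely, but the target is unknown.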